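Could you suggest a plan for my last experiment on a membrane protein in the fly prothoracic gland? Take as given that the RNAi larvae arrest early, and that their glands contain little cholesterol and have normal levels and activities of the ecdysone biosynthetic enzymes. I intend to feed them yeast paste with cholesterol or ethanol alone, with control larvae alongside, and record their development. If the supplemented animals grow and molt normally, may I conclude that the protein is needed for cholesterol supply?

Larvae resume molting on cholesterol when the extra sterol lets them make enough ecdysone. That can mislead when RNAi broadly weakens the whole pathway, because cholesterol then gets most animals to a small second instar, probably through residual activity, without locating the defect. Your glands, however, have normal enzyme levels and activities and are short of cholesterol, so broad weakening does not apply. Run the cholesterol and vehicle groups in replicate as planned. If cholesterol restores development to that of your controls, conclude that the knockdown impairs cholesterol supply.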